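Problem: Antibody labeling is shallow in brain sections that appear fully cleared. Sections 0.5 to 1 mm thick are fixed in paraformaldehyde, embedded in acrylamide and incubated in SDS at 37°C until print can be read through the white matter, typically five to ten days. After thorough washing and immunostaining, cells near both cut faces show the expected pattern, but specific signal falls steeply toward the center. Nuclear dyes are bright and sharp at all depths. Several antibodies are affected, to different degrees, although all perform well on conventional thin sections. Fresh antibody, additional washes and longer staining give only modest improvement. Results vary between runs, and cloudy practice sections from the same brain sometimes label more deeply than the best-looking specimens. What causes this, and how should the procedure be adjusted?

The likeliest cause is too long in SDS. Transparency is a misleading endpoint, and the deeper labeling in cloudy sections points to overclearing, probably through epitope damage. At 500 µm in 200 mM SDS at 37°C, labeling tends to be best after one to two days and can be shallower by three, while nuclear dyes and surface staining still look normal. This may not hold in every lab, so check it for each antibody and thickness.

- Clear adjacent sections for 1, 2, 3 and 7 days, stain identically, then recut and image the cross sections. Compare brightness as well as depth, and adopt the shortest time that labels the center well.
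- Accept cloudy tissue, and finish with refractive index matching after staining.
- Standardize thickness, fixation and embedding, since excess crosslinking also restricts entry.

If every core stays dim, restain a freshly cut face. Labeling there indicates poor delivery, so try more antibody, Fab fragments or omitting bisacrylamide. No labeling suggests epitope damage or retained SDS, so try warm Triton washes, then a method without SDS, such as iDISCO+.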